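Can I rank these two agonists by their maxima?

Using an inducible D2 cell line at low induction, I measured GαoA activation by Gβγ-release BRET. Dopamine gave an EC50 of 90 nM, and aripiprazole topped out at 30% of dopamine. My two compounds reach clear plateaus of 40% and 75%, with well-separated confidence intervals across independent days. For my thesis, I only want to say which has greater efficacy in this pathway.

Best answer: Yes, the compound reaching 75% has greater efficacy here.

Such rankings fail when spare receptors saturate the GαoA sensor, making dopamine potent at a few nanomolar and lifting even weak agonists to full height. Your aripiprazole stays at 30% and dopamine needs 90 nM, so your plateaus remain informative.

Report both freely fitted maxima relative to dopamine, with their intervals, induction conditions and read time. Amplification is inconsistent across laboratories and expression levels, so look at those two controls again if you increase induction.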